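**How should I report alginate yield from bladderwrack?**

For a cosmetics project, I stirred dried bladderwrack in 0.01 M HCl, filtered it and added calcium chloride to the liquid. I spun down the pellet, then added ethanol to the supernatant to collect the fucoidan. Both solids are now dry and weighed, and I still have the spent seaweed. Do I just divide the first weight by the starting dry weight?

**Best answer:** Calcium brings down more than alginate, and acid that weak releases little alginate to begin with. Your pellet could hold more fucose, the marker for fucoidan, than mannuronic acid. Its weight might overstate yield severalfold, possibly tenfold or more. The evidence for that size is thin and comes from kelp, so check your own material.

Wash, dry and reweigh both solids. Hydrolyse portions in 72% sulfuric acid at 30 °C for one hour, then in 4% at 121 °C for one hour, with a known alginate alongside to estimate recovery. Measure mannuronic acid, guluronic acid, fucose and glucose by anion-exchange chromatography, and determine ash separately.

Add the two recovery-corrected uronic acid mass fractions and multiply by 0.907 to get the alginate fraction. Then use:

Yield (%) = 100 × pellet mass × alginate fraction ÷ dry seaweed mass.

Repeat this for your "fucoidan", because alginate can stay dissolved until the ethanol goes in. If you cannot get sugars measured, report the pellet as "CaCl₂-precipitated solids, alginate content undetermined".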